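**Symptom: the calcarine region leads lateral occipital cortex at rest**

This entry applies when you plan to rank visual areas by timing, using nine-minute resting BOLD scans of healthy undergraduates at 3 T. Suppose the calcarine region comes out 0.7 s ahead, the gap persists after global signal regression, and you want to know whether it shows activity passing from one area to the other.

**Cause:** Regional differences in vascular response speed can create such gaps. In healthy adults, simultaneous stimulation of visual cortex produces lags patterned like resting ones, and global signal regression doesn't reliably remove them.

**Action:** Findings vary between labs, so give the same participants a wide-field checkerboard run (6 s on, 24 s off, ten cycles). Within activated cortex, center the task and resting lag maps, correlate them and compare magnitudes. Expect similar maps, correlating near 0.6. When the task gap also approaches 0.7 s, report the lead as plausibly vascular and omit the propagation claim.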